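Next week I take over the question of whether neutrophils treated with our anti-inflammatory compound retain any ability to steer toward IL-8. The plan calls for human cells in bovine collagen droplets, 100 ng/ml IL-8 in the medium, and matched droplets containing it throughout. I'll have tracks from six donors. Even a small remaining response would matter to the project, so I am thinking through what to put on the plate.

Above all, I must judge direction against droplets without IL-8 and reversed droplets with IL-8 only in the gel. Human neutrophils drift slightly outward even when gel and medium contain equal attractant. If I just subtracted that, I could call a partial block complete.

I can't assume the drift is an artifact. Adsorption to collagen might create a real gradient, or droplet geometry might bias moving cells, and the matter isn't settled. Unstimulated cells hardly move, so they won't tell me. But no outward bias can send cells inward in reversed droplets.

I'll run all four conditions for treated and vehicle cells from each donor, tracking identically for 20 minutes as soon as medium goes on. Uniform versus IL-8-free gives the speed effect, and the uniform drift gets its own panel. Unless it is consistently negligible, I'll show gradient outward velocity minus each of those controls, noting that the IL-8-free reference may exaggerate and the uniform one may understate.

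This design is practical, though its superior accuracy is unproven. If the two subtractions disagree, I'll claim residual steering only with consistent inward reversal, and otherwise call it unresolved.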